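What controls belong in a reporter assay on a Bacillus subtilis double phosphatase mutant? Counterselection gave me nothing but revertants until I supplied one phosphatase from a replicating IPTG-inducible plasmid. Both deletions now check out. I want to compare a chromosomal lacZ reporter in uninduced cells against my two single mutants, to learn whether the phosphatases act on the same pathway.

Before choosing controls, try to lose the plasmid. Revertants don't establish lethality, and uninduced cells can still make enough phosphatase to blunt your result. Grow several lines for a few days without selection or IPTG, screening daily for antibiotic sensitivity. Confirm by PCR, then sequence the original, intermediate and cured strains. For any unexpected mutation, ask whether complementing it impairs growth and whether it alone changes lacZ activity. Run every genotype plasmid-free, without drug or IPTG. Viability varies by gene pair, so reserve depletion for mutants that cannot be cured, become very sick or require suppressors.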